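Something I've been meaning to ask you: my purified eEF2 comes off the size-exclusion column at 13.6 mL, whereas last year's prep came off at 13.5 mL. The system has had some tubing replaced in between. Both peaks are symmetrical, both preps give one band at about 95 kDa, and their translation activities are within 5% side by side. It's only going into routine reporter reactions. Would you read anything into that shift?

No, I wouldn't. A 0.1 mL shift is under 1% of the elution volume, and new tubing can easily account for it, as can ordinary variation over a year. Symmetrical peaks, the same 95 kDa band and activities within 5% all say that the preps are equivalent for your purposes, so go ahead and use the new one.

Note the tubing change in the log and treat 13.6 mL as your new reference. If you ever estimate sizes from this column, rerun the standards then, since the old calibration predates the plumbing.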